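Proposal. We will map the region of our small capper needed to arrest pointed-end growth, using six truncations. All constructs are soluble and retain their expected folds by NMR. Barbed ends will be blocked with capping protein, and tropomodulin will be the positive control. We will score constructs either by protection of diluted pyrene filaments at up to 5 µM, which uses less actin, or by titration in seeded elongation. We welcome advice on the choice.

Review. Truncation studies usually invite the complaint that inactive fragments are simply misfolded, but the NMR disposes of that.

My concern is that the cheaper screen assigns one function by scoring another. Preventing a structure from coming apart and preventing it from growing can take very different amounts of the same inhibitor. If the screen follows the less sensitive activity, working variants get recorded as dead.

The aim here is growth arrest, and dilution reports subunit loss. A fragment that blocks growth half-maximally at 200 nM could show little protection even at 5 µM, and the authors would then call the deleted region essential. Tropomodulin would give no warning, because it performs both tasks at similar concentrations.

I recommend elongation. Some pointed-end cappers block addition at roughly 100 to 250 times lower concentrations than they need to slow loss. This gap is unexplained and may not apply to every construct, so neither affinity nor potency against growth can be calculated from protection. Incubate each construct with 0.8 µM F-actin seeds carrying 8 nM capping protein, add 2 µM actin (8% labeled), and fit initial slopes. Titrate from low nanomolar until the midpoint is bracketed, include full-length protein and tropomodulin, and draw the map from the elongation midpoints and maximal inhibitions.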